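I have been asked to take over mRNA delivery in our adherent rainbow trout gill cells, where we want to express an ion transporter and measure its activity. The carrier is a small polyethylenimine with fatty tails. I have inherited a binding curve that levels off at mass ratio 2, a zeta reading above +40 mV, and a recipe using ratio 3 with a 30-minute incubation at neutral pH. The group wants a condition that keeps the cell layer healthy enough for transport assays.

I notice that nobody has recorded a diameter. Ratio 3 looks gentle on paper, but binding and charge do not tell me whether it stays dispersed. If it aggregates, it could be harsher and express more than a recipe containing far more polymer. I will not predict survival until I have sizes.

I will start with ratios 4, 8 and 16, which are two, four and eight times the binding threshold, and keep 3 for reference. Every well will get the same amount of RNA. Even 4 could be too low.

Sizing matters most, so I will do it at 30 minutes and again in our medium at the cells' growth temperature. Settling follows v = Δρgd²/(18η), where Δρ is excess particle density, g is gravitational acceleration, d is diameter and η is viscosity. At equal density, a micron particle falls 25 times faster than a 200 nm one, which could overload the cells beneath it.

I will then split any aggregating recipe between neutral and pH 5.4 mixing, with composition unchanged, and compare size and viability. Greater protonation should help separate the particles. If they get smaller and the cells do better, aggregation becomes my leading explanation. I need buffer-only and polymer-only wells, and I must remember that pH may change more than size.

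Next I will photograph labeled RNA at roughly 4, 8 and 24 hours. Big puncta arriving early would support settling without proving it.

Finally, I will choose by transporter activity among the dispersed conditions with healthy layers, since reporter brightness may exaggerate the useful gain. I would sooner raise the ratio than adopt acidic mixing, which can weaken delivery. The little evidence behind this comes from mammalian cancer lines, so I need my own thresholds for trout. If everything is dispersed, I will watch for free-polymer toxicity and take the lowest ratio that works.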